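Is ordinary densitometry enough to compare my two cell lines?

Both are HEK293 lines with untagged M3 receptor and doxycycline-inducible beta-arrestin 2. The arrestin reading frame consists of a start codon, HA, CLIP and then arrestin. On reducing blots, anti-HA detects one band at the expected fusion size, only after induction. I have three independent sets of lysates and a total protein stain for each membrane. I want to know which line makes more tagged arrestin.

A band measures total protein only if the antibody recognizes all the major forms of that protein. This can fail when HA and CLIP follow a signal peptide on a receptor. The tags pass through the secretory pathway, and anti-HA may miss the mature, N-glycosylated product. In that situation, you would use anti-SNAP/CLIP and add up the bands identified with tunicamycin.

Your tags are on arrestin, with no signal peptide. The fusion is made in the cytosol and never undergoes that maturation, and the untagged receptor contributes nothing to the HA signal. Ordinary anti-HA densitometry is the right choice.

Use an unsaturated exposure within the linear range of your detection system. Subtract local background from each band and divide by the total protein signal for its lane. Compare the two lines within each membrane, using samples given the same doxycycline dose and induction time. Then report the ratio between lines, with its spread across your three preparations. You do not need another antibody or a glycosylation control.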